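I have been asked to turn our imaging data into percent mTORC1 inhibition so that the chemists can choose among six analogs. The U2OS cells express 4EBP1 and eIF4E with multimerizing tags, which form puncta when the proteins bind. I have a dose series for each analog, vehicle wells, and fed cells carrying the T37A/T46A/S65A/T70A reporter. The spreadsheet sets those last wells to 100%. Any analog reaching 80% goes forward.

In this kind of reporter, the four-alanine mutant (4A) still gains puncta when mTORC1 is inhibited, probably through other, unmapped sites. My ceiling could therefore be too low, letting weak analogs pass. Nor can I discard an analog because it raises 4A puncta.

What I need first is a reporter with every 4EBP1 serine and threonine changed to alanine. Replacing the RAIP docking motif with alanines is a less characterized alternative.

I will treat the new line, 4A and wild type with vehicle or 50 nM Torin1 for about 12 hours. Within matched fluorescence bins, I will score the percentage of cells with more than ten puncta, using about 50 cells in each of three replicates. The new line qualifies only if it scores equally high in both conditions.

Then I can calculate percent of maximum signal as 100 × (treated wild type − vehicle wild type)/(new control − vehicle wild type). Calling that inhibition requires endogenous phospho-S6K and phospho-4EBP1 blots.

Results differ between labs, so I will measure our own 4A gap before revising the shortlist.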